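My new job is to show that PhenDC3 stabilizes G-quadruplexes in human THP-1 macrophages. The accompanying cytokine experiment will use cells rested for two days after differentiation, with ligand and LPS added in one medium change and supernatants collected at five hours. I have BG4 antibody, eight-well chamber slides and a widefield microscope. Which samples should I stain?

My instinct is to copy the cytokine wells. But then I would be looking for one agent's footprint while another drives the machinery that makes it. An endpoint shows only what remains after the two have interacted, so early binding could pass unseen.

Here the footprint is folded DNA, whose formation is helped by transcription, and LPS changes transcription extensively. A ligand that traps quadruplexes might shut that transcription down, leaving less single-stranded DNA to fold. That mechanism is only a proposal, but if the signal did vanish, I would wrongly report that PhenDC3 misses its target.

What is known comes from a mouse macrophage line. There, LPS given with or before pyridostatin can wipe out the rise in BG4 staining, while the combination still blocks cytokine induction. I have another ligand and another species, so this is a suspicion to test.

I will pilot four conditions: vehicle, PhenDC3, LPS and both together. All get five hours, and the ligand dose will match the cytokine assay's, checked for viability with LPS present. I will measure BG4 per nucleus and calculate treated-to-control ratios in three independent experiments. A rise with ligand alone that disappears in the combination would show that my cells share the interaction. Either way, my test of stabilization will be PhenDC3 against vehicle in cells that never see LPS.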